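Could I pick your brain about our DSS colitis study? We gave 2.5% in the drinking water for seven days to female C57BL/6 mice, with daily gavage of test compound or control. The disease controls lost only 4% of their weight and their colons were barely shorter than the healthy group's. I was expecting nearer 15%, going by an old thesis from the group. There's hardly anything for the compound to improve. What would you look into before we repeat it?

I'd look first at the DSS itself, because potency varies a lot between lots, and 2.5% may simply be too little for your mice. Females are more resistant than males, and microbiota differences between suppliers and facilities make an old thesis only a rough guide. Check that you have colitis-grade material of 36 to 50 kDa, and buy enough of one lot for both a pilot and the study.

Next, check the timing. Weight usually bottoms out around days 8 to 10, after the return to plain water, so a day seven cull can miss much of the loss. See which day, sex and age the thesis used. Your nearly normal colons do suggest mild disease, though, and histology on any saved distal colon would confirm it.

Then consider intake and the gavage. Mice should drink roughly 3 to 5 mL a day, so weigh the bottles, make fresh DSS every two or three days, and make sure there's no automatic watering or gel available. Some vehicles, including certain oils and PEGs, can also alter colitis severity, although water or saline is unlikely to.

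Before repeating, I'd pilot 2.5, 3 and 3.5% for seven days followed by three days of water, with four or five mice per group, all gavaged with vehicle. Add an ungavaged 2.5% group to reveal any effect of dosing. Use mice aged 8 to 12 weeks, spread over at least two cages per group, and score weight, stool and bleeding daily. Choose the lowest dose giving 10 to 15% loss and clear colon shortening within your humane endpoints.

If even 3.5% is mild, try another lot, males or a different mouse supplier. Freeze some faeces along the way too, as lipocalin-2 picks up inflammation that body weight misses.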